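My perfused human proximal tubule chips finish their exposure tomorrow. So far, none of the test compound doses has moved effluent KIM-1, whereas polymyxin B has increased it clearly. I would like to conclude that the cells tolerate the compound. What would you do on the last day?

Flat readings arise whenever cells shed no extra KIM-1, whether they are healthy, unexposed or dying. Limited evidence shows this can persist tenfold above a cell-killing concentration, despite a working polymyxin B control.

Tomorrow, stain all chips with calcein AM, ethidium homodimer-1 and Hoechst 33342. Count three or more random regions per tubule and compare each chip's percent viability, 100 × (nuclei − dead cells) / nuclei, against vehicle. Check parent and metabolites in inlet medium, effluent and lysates by LC–MS/MS. Claiming no detectable injury requires both unchanged viability and confirmed delivery.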